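At 60% of its water holding capacity, a silty clay loam can be too dry for earthworms. I read that this percentage suits artificial test soil, but fine natural pores grip water more tightly. The guideline looks universal only because the soil it was made for goes unmentioned.

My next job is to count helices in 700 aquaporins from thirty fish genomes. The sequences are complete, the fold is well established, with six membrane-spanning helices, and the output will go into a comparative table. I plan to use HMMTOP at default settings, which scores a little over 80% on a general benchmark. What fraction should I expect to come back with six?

I was about to write down 80%, but that number has an unmentioned soil too. It belongs to a nonredundant mixture of proteins, and my aquaporins are the loam. Any feature that confuses the program could be shared by nearly all of them, so I might overestimate accuracy and mistake repeated errors for diversity.

I can only suspect this for aquaporins. Among GPCRs, HMMTOP can get fewer than half the counts right or more than nine in ten, with unexplained differences between labs. Soils can at least be matched by suction, whereas I have no equivalent conversion.

Neither the benchmark nor the familiar fold tells me what to expect, so I must measure it. I will run HMMTOP, TMHMM and a few other algorithms through my pipeline on well-characterized aquaporins from each large subfamily. The table will rest on curated annotation or a consensus constrained by known structures, and I will examine every count other than six.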